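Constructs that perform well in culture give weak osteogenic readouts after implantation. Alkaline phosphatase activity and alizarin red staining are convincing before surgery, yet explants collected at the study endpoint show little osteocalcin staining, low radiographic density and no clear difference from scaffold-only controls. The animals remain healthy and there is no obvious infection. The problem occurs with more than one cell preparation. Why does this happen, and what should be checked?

Most likely the cells die or lose their phenotype after implantation. Culture supplies oxygen and osteogenic supplements, whereas a new implant has no circulation and, at ectopic sites, few bone-forming signals.

These are the causes to check, likeliest first:

- Cells die before vessels arrive. Look for empty or TUNEL-positive cores at days 3 to 7, and try constructs 1 to 2 mm thick with connected pores.
- Cells survive but lack stimulus. If donor cells persist without osterix or osteocalcin, add hydroxyapatite/tricalcium phosphate or BMP-2. In hydrogels under mouse skin without such an inducer, even existing mineral can be resorbed from roughly week 5, so a late endpoint may miss it. Timing varies, so compare with a harvest by week 3.
- Culture results overstate differentiation. Alkaline phosphatase is not bone-specific, and 10 mM beta-glycerophosphate can cause nonspecific precipitation. Confirm bone sialoprotein and osteocalcin expression, and try 2 to 5 mM.
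- The host clears cells or mineral. Check CD3, macrophage markers and TRAP, and use syngeneic or immunodeficient hosts if rejection appears. Healthy animals do not exclude it.

Start with existing explants, using H&E and a donor cell marker, and stain native bone processed identically to confirm the osteocalcin assay works. Then run a small pilot with harvests at days 0, 7, 21 and your usual endpoint, including micro-CT to distinguish lost mineral from mineral that was never dense enough to detect.

Include the same cells on ceramic granules as a benchmark. If those form bone, change the scaffold. If both fail, revisit the cells or move to a bone defect model.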